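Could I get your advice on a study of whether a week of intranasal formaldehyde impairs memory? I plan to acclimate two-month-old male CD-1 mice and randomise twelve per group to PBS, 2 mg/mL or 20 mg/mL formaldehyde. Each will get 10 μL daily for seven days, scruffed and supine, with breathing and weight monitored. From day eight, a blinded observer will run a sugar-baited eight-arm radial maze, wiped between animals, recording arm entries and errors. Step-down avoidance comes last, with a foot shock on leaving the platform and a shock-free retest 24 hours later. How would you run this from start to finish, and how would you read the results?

Start with a week of acclimation and handling, then randomise, code the solutions and dose at the same time daily, giving 5 μL per nostril slowly. Could the scruffing and nasal liquid make the mice anxious enough to distort the tests? They may shift the baseline a little, but the PBS mice get exactly the same brief procedure, and it ends before testing, so it won't explain a difference between groups.

The top dose is 2% formaldehyde, which is irritating, so agree on breathing and weight endpoints beforehand. Familiarise the mice with the sugar, use the same mild food restriction throughout maze testing, and confirm that every group eats the rewards. Bait all eight arms, keep room cues fixed, and run one trial daily for about a week, counting re-entries as errors. Then do step-down training with an identical shock for everyone, recording initial latency and the 24-hour latency with a fixed cutoff, such as 300 seconds.

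Analyse maze errors across days with the mouse as the unit, reading them alongside total entries and completion, and treat capped latencies as censored. Impairment would appear as more re-entries, fewer correct choices in the first eight, and shorter retest latencies despite similar training latencies. If both tasks show that pattern against PBS, especially graded by dose and with activity and reward consumption preserved, conclude that the week of formaldehyde impaired memory.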